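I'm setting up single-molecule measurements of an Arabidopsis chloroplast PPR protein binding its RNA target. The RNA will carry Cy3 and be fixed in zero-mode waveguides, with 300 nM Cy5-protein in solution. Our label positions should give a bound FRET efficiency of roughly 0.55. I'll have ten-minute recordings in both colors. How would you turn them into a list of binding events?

Most people would first put a FRET cutoff midway between free and bound. That works if the states are well separated and the corrected baseline stays clearly below it. With E. coli S15 in waveguides, however, some traces show a wandering acceptor over an unchanged donor, which raises FRET and can produce false events. Check your recordings for the same pattern.

Wherever you find it, make a donor drop part of the call. Cut out donor blinks and bleaching, and estimate the donor's no-FRET intensity, D0, from the median of its upper plateau. From acceptor A and donor D, calculate M(t) = A(t) × [D(t) − D0]². Extra acceptor light alone leaves M near zero.

Give each trace one threshold. Start at one eighth to one quarter of the bound M level, read where stray signal is weakest, and make sure this clears the noise.

M is workable for S15, but it hasn't been shown to outperform hand-adjusted cutoffs, and its performance with your protein is unsettled. Score a subset with both M and the midpoint, including the waviest traces. Keep the midpoint if they agree, and switch to M if the FRET calls lack donor drops.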